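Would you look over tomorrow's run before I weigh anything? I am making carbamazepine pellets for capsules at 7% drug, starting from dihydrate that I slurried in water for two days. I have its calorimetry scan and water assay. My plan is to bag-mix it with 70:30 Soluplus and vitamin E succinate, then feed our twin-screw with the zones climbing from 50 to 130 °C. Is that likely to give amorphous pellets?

Leave the dihydrate out of the bag. It becomes briefly disordered as it loses water, but recrystallizes around 85–90 °C, before your carrier would be fluid enough to incorporate it. Confirm that exotherm on your scan.

Melt the two excipients upstream at 140 °C, then cool them, with the drug port, remaining barrel and die near 60 °C. Verify the melt temperature. Add the fully hydrated drug through a second feeder just ahead of a 90° kneading block, so that it is mixed in while still disordered. Check the pellets for crystals by polarized light microscopy.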